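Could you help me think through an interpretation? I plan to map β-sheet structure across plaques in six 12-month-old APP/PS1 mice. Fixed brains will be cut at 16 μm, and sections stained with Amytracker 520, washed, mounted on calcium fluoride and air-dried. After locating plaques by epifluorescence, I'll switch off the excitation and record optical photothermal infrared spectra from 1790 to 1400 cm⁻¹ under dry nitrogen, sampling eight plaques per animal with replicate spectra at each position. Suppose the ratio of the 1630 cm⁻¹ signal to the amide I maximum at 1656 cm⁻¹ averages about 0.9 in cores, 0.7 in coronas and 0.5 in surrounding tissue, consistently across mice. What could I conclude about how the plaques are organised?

Optical photothermal infrared spectroscopy detects local heating from infrared absorption at submicron lateral resolution. Within amide I, β-sheets absorb near 1630 cm⁻¹, while helical and disordered structures dominate near 1656 cm⁻¹. Their ratio therefore tracks relative β-sheet content and largely cancels differences in the amount of protein.

Because Amytracker binds most heavily in cores, it is natural to ask whether its own absorption could produce the gradient. To do so, it would have to add a signal at 1630 cm⁻¹ equal to roughly 40% of the main protein band. After washing, however, dye molecules are vastly outnumbered by peptide bonds, each of which contributes to amide I, so the dye is far too sparse to account for that.

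You could conclude that these plaques have a β-sheet-rich core surrounded by a corona of intermediate enrichment, both exceeding the neighbouring tissue. This fits compact fibrillar amyloid at the centre, with aggregates increasingly mixed with cellular proteins towards the edge. The surrounding value of 0.5 is a baseline from ordinary proteins and overlapping bands, and does not itself imply amyloid.

The ratios are relative measures in fixed, dried tissue, so 0.9 does not mean 90% β-sheet, and the intermediate corona value does not specifically identify oligomers. Average each region within each animal and compare regions as repeated measures, with the six mice as your replicates.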